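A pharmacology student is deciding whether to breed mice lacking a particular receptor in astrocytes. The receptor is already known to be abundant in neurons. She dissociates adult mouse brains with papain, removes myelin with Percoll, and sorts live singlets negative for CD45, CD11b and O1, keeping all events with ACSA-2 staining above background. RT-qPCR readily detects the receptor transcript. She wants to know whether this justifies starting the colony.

A hasty reading would assign the transcript to astrocytes when it could have come from other material in the tube.

**1. How could neuronal RNA be present if few adult neurons survive?**

Her gate includes ACSA-2-intermediate events, which contribute neuronal as well as endothelial RNA. Her exclusion antibodies target neither source, and a fragment with no nucleus can look like a live singlet. The exact carrier of the neuronal RNA remains unproven.

**2. How should she repeat the measurement?**

She should retain her exclusions, draw high and intermediate ACSA-2 gates, and refine the border from their differing forward and side scatter. She should then assay high-only, high-plus-intermediate and unsorted samples for the receptor, Aqp4, Snap25 and Pecam1. The high-only sample should retain Aqp4 with very little Snap25 or Pecam1.

**3. Which outcome would support breeding?**

The receptor transcript should persist when both contaminant markers fall. If it falls with them, carryover is likely. Because strict gating can lose dim astrocytes, in situ hybridization with an astrocyte marker is a sensible final check.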